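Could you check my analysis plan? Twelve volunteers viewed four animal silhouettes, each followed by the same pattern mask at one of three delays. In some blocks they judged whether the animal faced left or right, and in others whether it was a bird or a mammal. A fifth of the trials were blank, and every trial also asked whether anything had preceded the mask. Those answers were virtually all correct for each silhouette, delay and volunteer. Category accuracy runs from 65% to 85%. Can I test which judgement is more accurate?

Yes, go ahead with the usual paired comparison. Sharing a mask can mislead when it hides some items more than others and those items share an answer in one task, because seeing nothing then tells people what to guess. That would call for equalising detection item by item. Your volunteers, however, detected every silhouette and rejected the blanks at all the delays you used, so that clue was unavailable. Keep your settings, calculate each person's accuracy by task and delay, and report the within-person differences with confidence intervals.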